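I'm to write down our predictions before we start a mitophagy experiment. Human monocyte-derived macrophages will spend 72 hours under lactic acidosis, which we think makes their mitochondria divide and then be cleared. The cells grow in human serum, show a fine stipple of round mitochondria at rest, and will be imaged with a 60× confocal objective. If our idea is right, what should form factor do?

This prediction ties a biological event to a traced edge. But a tracing can't say whether it surrounds one thing or two pressed together, so the joined form tends to be overcounted. I remember that plant geminiviruses have particles made of two fused shells, and that mutants which can't fuse them still make pairs with much the same profile. Counting those pairs hides the defect.

My equivalent of an unfused pair is a mitochondrion partway through division, or its daughters lying side by side. The resting dots will score close to 1, and cleanly separated smaller dots would too, since the index ignores scale. Two equal dots traced together score 2. If I predicted a fall, I might see a rise, call it fusion and abandon a correct idea.

I'll write that form factor may well increase with fragmentation from this baseline, probably owing to budding, though that explanation is inferred and the evidence is sparse. Elongation would raise it too, so the prediction that tests our idea must concern size. I'll arrange transmission electron microscopy at 72 hours and compare the distributions of maximum diameter, using 100–150 mitochondria per condition over several donors. If we are right, treated profiles should be smaller, and I'll check that before interpreting the shape scores.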